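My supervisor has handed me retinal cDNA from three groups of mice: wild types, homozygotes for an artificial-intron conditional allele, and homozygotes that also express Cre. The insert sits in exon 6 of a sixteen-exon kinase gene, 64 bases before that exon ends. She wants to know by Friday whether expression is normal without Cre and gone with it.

Ordering a catalog assay near the 3′ end is the obvious move, but it could look normal despite damaged messages. The inserted donor can splice to exon 7, cutting out those 64 bases from some transcripts before Cre and almost all afterwards. Not every allele does this, and how many do is unknown, so I'll test ours. I'll also measure the junction between that segment and exon 7, scaling both assays to wild type. A lower junction reading would suggest skipping. Fortunately, losing 64 bases shifts the frame, which is how I would have chosen the site.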